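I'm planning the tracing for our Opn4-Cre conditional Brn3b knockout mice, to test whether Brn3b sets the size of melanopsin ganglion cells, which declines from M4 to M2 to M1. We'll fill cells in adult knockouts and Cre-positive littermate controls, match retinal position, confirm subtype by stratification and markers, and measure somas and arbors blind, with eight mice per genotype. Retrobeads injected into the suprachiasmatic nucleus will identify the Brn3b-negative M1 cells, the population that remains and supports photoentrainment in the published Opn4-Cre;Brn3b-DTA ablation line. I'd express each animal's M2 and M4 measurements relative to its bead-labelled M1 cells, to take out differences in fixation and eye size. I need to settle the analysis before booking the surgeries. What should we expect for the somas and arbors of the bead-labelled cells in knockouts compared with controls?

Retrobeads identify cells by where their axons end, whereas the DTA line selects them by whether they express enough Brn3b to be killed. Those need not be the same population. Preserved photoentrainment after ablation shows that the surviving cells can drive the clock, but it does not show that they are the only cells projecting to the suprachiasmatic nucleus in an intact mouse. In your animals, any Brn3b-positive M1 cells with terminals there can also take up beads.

Suppose, though, that the beads labelled only cells that would have survived. Would those be safe from the deletion? Expressing too little Brn3b to be killed is compatible with expressing enough to shape a soma and its dendrites. The whole population called negative could be weakly positive, so even perfect labelling would not guarantee an unaffected reference.

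If size falls with Brn3b from M4 to M2 to M1, taking M1 cells from a little to none should continue that trend. I would therefore anticipate smaller somas and smaller, probably simpler arbors in the labelled knockout cells, with any more strongly expressing cells among them shifting the same way. The amount is uncertain, but dividing by a shrinking reference could hide some or all of the M2 and M4 effect.

Make absolute size the outcome for all three subtypes, with the mouse as the replicate, and fix littermates together so that processing cannot track genotype. In control retinas, quantify Brn3b mRNA above background in the labelled cells, since scoring them as positive or negative could miss weak expression.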